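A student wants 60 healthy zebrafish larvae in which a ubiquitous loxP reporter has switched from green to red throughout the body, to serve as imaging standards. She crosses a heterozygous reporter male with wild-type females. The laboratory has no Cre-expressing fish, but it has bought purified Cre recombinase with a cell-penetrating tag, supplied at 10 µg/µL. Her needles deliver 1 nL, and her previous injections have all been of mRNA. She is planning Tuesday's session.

**Question 1. How much should each embryo receive, and how is it prepared?**

Each should receive about 1 ng of the TAT-Cre protein. Her familiar mRNA doses of 50–100 pg would be ten to twenty times too low and give no visible switching. The likely reason is that mRNA is translated repeatedly, while injected protein is never replenished. Even 0.5 ng gives mostly mosaics, so she should lean towards 2 ng if unsure. A dose of 10 ng converts thoroughly but leaves only about half the embryos healthy.

Concentration in µg/µL equals dose in ng divided by volume in nL, so she needs 1 µg/µL. That morning, she should confirm the lot's concentration and mix 1 µL of stock with 9 µL of ultrapure water on ice.

**Question 2. How many eggs should she inject, and where?**

Carriers needed equal larvae wanted ÷ (healthy fraction × fully converted fraction). At 1 ng, that product is about two thirds, so she needs about 90 carriers, or 120 with a margin. Only half her eggs carry the reporter, which brings the total to 240. She should inject into the cell at the one-cell stage. Despite the tag, filling the chorion does not produce conversion.

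**Question 3. How should she judge the result?**

At four days, she should compare the larvae with uninjected and mock-injected siblings. Full conversion means even red and no green, because mosaics also show red. If the larvae are healthy but mostly mosaic, she should double the dose. She should lower it if deaths and malformations clearly exceed those in controls.

This guidance rests on one lot and one reporter scored by fluorescence, and true doses may be up to twice the nominal ones. Where toxicity begins between 1 and 10 ng is unknown. With different materials, she should try 0.5, 1, 2 and 5 ng and keep the dose yielding the most healthy, fully converted larvae.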